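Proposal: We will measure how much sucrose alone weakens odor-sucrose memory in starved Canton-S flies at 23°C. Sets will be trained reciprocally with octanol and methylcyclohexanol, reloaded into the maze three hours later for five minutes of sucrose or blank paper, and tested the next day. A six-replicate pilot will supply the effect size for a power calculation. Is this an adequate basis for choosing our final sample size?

Review: Innate odor preference might trouble some readers, but reciprocal training takes care of it. My concern is that the pilot treats effect size as a property of the reward, regardless of where it is delivered. When an effect depends on its surroundings, a pilot estimates it only for those surroundings, and replication cannot recover what they fail to produce.

Sucrose offered in maze tubes does not detectably weaken this memory. Your estimate will probably lie near zero, leading you either to budget for an enormous experiment or to abandon a real phenomenon. The loss does appear in housing vials, for reasons still unknown. It appears there even after training in vials, so merely making the maze look different from training is no dependable fix.

Please revise the exposure before calculating anything. Use 25 ml vials with 3 ml of 1% agar, like the starvation housing, lined with dried sucrose paper or plain paper. Add no odor, since an unfamiliar one preserves the memory. After five minutes, return the flies to sugar-free agar. Budget for at least ten replicates per condition, each averaging two reciprocal sets, and refine that number from a pilot run in these vials.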